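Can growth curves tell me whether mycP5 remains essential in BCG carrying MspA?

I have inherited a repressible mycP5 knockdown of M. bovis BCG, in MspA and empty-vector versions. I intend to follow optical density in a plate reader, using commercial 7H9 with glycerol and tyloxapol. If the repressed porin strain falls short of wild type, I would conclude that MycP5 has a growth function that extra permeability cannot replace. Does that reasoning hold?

It needs a medium check first. An MspA-expressing M. tuberculosis knockdown of another ESX-5 gene, eccD5, is inhibited by the zinc in ordinary 7H9, and separately by the copper, though not by the iron. On glycerol without albumin it lags before any repression, whereas wild type with the porin grows normally. Whether your BCG shares this sensitivity is an open question, but it would produce just the shortfall you plan to interpret.

Mix your own base without zinc sulfate, copper sulfate, ferric ammonium citrate or sodium citrate. Add 0.5% glycerol and 0.01% tyloxapol, and no albumin-dextrose. Omitting only copper would leave zinc untested. Run both versions of your knockdown, unrepressed and with matching antibiotics, in this medium and the commercial one.

If the MspA version shows no extra lag in commercial broth, stay with it, returning to metals if rescue proves incomplete. If it falls behind only in commercial broth, assess essentiality with both zinc and copper omitted, against wild type grown the same way.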